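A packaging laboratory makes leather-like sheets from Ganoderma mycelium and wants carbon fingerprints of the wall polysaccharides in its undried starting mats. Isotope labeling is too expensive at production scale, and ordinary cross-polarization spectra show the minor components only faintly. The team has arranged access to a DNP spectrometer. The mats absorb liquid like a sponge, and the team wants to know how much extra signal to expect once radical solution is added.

Start from where the signal originates. If a fraction f of the wall lies close enough to radicals to receive enhancement E, a simple model gives ε = 1 + f(E − 1). Liquid can fill the spaces between hyphae while leaving their tightly packed polymers out of reach. Then f is nearly zero and ε stays near 1, however large E becomes. This probably explains why even prolonged mixing can fail.

The remedy is to increase f mechanically. Grind about 5 mg of washed, moist mat for 10–15 minutes with 50 µL of fresh 10 mM AMUPol in 60:30:10 d8-glycerol/D2O/H2O by volume. Transfer about 3 mg to a 3.2 mm sapphire rotor and cool to around 100 K.

Divide the microwave-on intensity at 99–105 ppm by the microwave-off intensity. Glycerol peaks cannot report on f, so enhanced glycerol beside unenhanced wall means you should grind again. About 30 at 600 MHz, building up in 3–5 seconds, is a tentative target borrowed from one fungus. Test one mat before scheduling the rest.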